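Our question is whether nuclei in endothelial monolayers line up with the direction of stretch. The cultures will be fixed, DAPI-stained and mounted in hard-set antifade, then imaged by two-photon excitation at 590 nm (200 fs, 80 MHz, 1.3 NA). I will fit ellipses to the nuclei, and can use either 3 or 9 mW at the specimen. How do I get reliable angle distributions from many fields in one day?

Reliable angles need well-exposed outlines, so settle power first. Here 9 mW fades DAPI 3–9 times faster than 3 mW. Allow for nine, since the cubic estimate of 27 could needlessly slow you down.

Fade three new fields at each setting, unclipped and at identical gain. Plot remaining signal fraction against cumulative counts minus background, normalised to each nucleus's brightness in a quick initial 3 mW frame. If 9 mW loses no more at equal counts and preserves nuclear shape, collect your angles there. Otherwise use 3 mW and average longer.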